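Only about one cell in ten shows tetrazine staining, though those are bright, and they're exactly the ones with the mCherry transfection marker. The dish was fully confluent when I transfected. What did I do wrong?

Most likely you just transfected too late. Bright staining in exactly the mCherry cells shows that incorporation and tetrazine labeling work, so the limit is how many cells received the DNA. Confluent cells divide less, and plasmid reaches the nucleus mainly during mitosis.

Next time, plate healthy, low-passage cells the day before so that they are 60 to 70% confluent at transfection. For a 35 mm dish, start with about 2 to 2.5 µg of total DNA and the recommended amount of reagent, typically 2 to 3 µL per µg. Form the complexes in serum-free medium for 10 to 15 minutes and add them dropwise. Keep your plasmid ratio, amino acid concentration and staining conditions as they are, and label after 24 to 48 hours. In HEK293 cells you can reasonably expect half or more to be positive.

If density isn't the whole story, suspect the reagent ratio next, then the DNA. You can test all three in one 24-well plate by using 500 ng of DNA per well at two densities and reagent ratios of 2, 3 and 4 µL per µg. Include a well with a GFP plasmid known to transfect well, and simply count fluorescent cells the next day. If GFP works and your mix doesn't, make fresh endotoxin-free preps. If everything is poor, try fresh reagent and a new vial of cells, and test for mycoplasma.

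Some lines stay near 10% with lipid reagents whatever you do. For those, switch to electroporation, or sort for mCherry if you need a uniform population.

Your current dish may still be useful for single-cell imaging, since the untransfected neighbors give you a built-in control for background staining.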